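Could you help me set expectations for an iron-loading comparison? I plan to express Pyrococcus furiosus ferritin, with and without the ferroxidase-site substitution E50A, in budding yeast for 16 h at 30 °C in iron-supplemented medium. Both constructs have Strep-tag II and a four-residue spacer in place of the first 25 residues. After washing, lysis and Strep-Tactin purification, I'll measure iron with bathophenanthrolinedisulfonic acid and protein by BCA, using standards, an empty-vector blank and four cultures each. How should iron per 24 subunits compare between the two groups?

In full-length P. furiosus ferritin, Glu50 bridges the two irons of the ferroxidase centre. Replacing it with alanine impairs rapid Fe(II) oxidation, so you would ordinarily expect E50A to load less iron. That expectation depends on the comparison protein having a working centre.

The difficulty is the replacement of the first 25 residues. This ferritin has no signal peptide or long dispensable leader, and the first helix of its four-helix bundle begins within a few residues of the N-terminus. Your deletion removes much of that helix, including Glu17, a direct iron ligand at site A, and Tyr24, which assists the oxidation chemistry. Strep-tag II and a short spacer cannot substitute for them. Although both constructs share the deletion, its effect does not cancel, because it disables the very function that E50A is meant to test.

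Losing so much of the helix may also prevent folding or assembly, giving poor soluble yields. Any cages that do form could acquire some iron through slower oxidation at nucleation sites and the mineral surface, but that route should depend little on Glu50. Your blank and replicates will not reveal the underlying defect, and BCA will give a nominal value per 24 subunits whether or not cages exist.

To test E50A, restore residues 1 to 25 in both constructs, attach the tag to the intact sequence, and confirm assembly by size-exclusion chromatography or native PAGE before measuring iron.

With the present constructs, expect low and roughly similar iron per 24 subunits in both groups, possibly near background, provided you recover enough protein to measure.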